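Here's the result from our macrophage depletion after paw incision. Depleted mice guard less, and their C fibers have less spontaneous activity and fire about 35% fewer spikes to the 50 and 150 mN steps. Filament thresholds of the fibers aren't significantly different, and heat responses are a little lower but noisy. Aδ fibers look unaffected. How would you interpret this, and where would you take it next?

Macrophages appear to help sustain spontaneous activity and mechanically evoked firing in C fibers after incision. The lower spontaneous activity is the likeliest explanation for reduced guarding. An effect on threshold remains open, since neighboring filaments often differ about twofold and can miss a real shift. I would leave heat unresolved, and claim C fiber selectivity only if a treatment by fiber class interaction supports it.

I would take it forward in this order:

1. Compare depleted and control mice with and without incision, treating mouse as a random effect. This separates reduced sensitization from lower baseline excitability and shows how complete the rescue is. Include force at the first evoked spike during a continuous, feedback-controlled ramp, and call threshold preserved only if the confidence interval excludes a meaningful shift.
2. Confirm depletion at the wound, and check neutrophils, edema and ganglion macrophages. Systemic depletion can also make mice unwell, so check weight and activity.
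3. Reanalyze by distance from the incision and by heat sensitivity, subtracting ongoing firing from evoked counts so it cannot inflate the 35% difference. Fewer fibers responding to your weakest step would hint at a higher threshold.
4. Repeat the key result with local depletion or an independent method, or restore it by adding macrophages back.
5. Look for the mediator in wound tissue or sorted macrophages, starting with NGF, IL-1β, TNF and prostaglandin E2, then block the best candidate.

Rapid reversal by a blocker at the receptive field would suggest ongoing signaling, whereas an effect only after treatment in vivo would favor slower changes in the neuron.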